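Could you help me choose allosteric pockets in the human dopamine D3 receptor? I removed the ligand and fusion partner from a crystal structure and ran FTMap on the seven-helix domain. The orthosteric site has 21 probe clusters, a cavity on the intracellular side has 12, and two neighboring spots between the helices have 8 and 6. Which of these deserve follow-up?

Keep both cavities in play. FTMap's 16-cluster druggability threshold comes from soluble proteins and does not transfer to GPCR allosteric pockets, where potent ligands can bind at main hot spots of only 7 to 13 clusters.

Rank the hot spots within your structure, run FTSite too, and shortlist pockets in either program's top three. Before dropping anything, add up spots that share a cavity, with centers within about 5 Å, and rerank. If your pair qualifies, it totals 14 and comes second. These are candidates, so binding still needs testing.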